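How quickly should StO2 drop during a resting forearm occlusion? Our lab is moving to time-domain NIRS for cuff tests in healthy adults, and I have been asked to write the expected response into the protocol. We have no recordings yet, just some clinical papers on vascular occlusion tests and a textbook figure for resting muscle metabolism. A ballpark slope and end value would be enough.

Take your slope from an instrument, probe spacing and muscle like yours. For time-domain readings on lean brachioradialis at 2.5 cm, expect roughly 4 percentage points per minute from about 70%. Subtracting rate times duration gives around 58% at three minutes, if the fall stays linear.

Check what those clinical papers used, because continuous-wave oximeters can fall about two and a half times as fast. Arguing from metabolism or deeper penetration can exaggerate the slope similarly, since sampling and processing shape the reading. Evidence across devices is sparse, so confirm with a few practice occlusions.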